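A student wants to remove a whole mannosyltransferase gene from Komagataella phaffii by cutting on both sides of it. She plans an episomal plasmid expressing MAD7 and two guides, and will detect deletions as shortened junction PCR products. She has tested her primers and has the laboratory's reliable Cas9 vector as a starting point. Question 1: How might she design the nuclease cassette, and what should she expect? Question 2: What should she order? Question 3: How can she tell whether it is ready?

Answer 1: Most people would keep Cas9's human codons and SV40 nuclear localization signal. MAD7 built that way rarely edits this yeast, however many guides it carries.

Answer 2: She should replace SV40 with the host's Set7 signal at the C terminus, and copy exactly a human-optimized sequence validated with it. Different optimizations vary severalfold, so signal and sequence are chosen together.

Answer 3: Because the evidence is narrow, she should first target GUT1, score 40–70 random colonies for poor glycerol growth and sequence several, then test each deletion guide.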